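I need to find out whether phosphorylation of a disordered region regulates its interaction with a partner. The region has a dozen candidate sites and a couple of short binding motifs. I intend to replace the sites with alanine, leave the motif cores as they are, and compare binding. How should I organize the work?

Keeping the cores may not protect binding. In 53BP1, a flanking alanine weakens DYNLL1 binding, probably directly, so I should check for that here. I'll map the whole stretch my partner is predicted to hold and mutate sites within it singly and together. Parent, mutants and a core-disabled control get assayed with and without confirmed dephosphorylation. A deficit that survives treatment implicates the residue. A parent falling to an unchanged mutant's level probably implicates phosphate. If a flank matters, I'll first try sparing those whole stretches and verify normal binding.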